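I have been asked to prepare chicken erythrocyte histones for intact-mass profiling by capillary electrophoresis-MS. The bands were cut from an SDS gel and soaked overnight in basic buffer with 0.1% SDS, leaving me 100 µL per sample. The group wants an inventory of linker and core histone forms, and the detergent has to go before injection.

A hurried inventory could omit H1 and list modifications the birds never made. Routine acetone precipitation of these eluates can leave H1 undetectable and add satellites spaced by +98 Da, probably because base condenses acetone into products that attack protein. I cannot count on ice or speed to stop that.

I will precipitate with trichloroacetic acid (TCA), which keeps H1 in a pellet I can redissolve. Each tube gets 33 µL of 100% (w/v) TCA dropwise, giving about 25%. After mixing and 30 minutes on ice, I will spin at 10,000 × g for 10 minutes at 4 °C and remove the liquid. Only this acidic pellet should meet acetone, as two ice-cold 500 µL washes. Then I will air-dry it, dissolve it in water, vacuum-dry it, and take it up in 50 mM ammonium acetate, pH 9.

Support for this is limited to purified histones, so I will process a five-histone standard too, checking against its untreated spectrum that H1 survives and no new satellites appear.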